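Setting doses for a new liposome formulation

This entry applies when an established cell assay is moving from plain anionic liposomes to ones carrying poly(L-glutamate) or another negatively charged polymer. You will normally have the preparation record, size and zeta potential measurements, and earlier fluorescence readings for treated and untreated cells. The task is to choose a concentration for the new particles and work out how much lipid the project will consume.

1. Identify the polymer and how it is attached, because attachment can reverse its effect. For 100-residue poly(L-glutamate), assume that dense end-grafting gives a tenth of bare association, adsorption over poly(L-arginine) gives ten times bare association, and adsorption directly on cationic liposomes gives no improvement. Simply reusing the old dose overlooks that a coat can obstruct binding even when size and charge match.

2. Look up the loading. Grafted poly(L-glutamate) shields near its limit of about 0.15 mg per mg of lipid, probably as a hydrated brush. Long chains can cover gaps of several nanometres between anchors. Exceeding the limit yields discs or micelles.

3. Make a provisional budget. With bare total signal S, autofluorescence A and relative association r, expect A + r(S − A) at equal dose and brightness. At r = 0.1, a signal 100 times background becomes about 11 times background. The matching dose scales as 1/r below saturation, so allow tenfold lipid plus pilot material for dense poly(L-glutamate) grafts.

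4. For other grafts, measure before buying extra. Some increase uptake, as lipid-anchored hyaluronan can in liver cancer cells with abundant CD44. Sparse, short or ligand-tipped chains may also depart from these estimates.

5. Always run a bare comparison in your own cells, since the tenfold values derive from just one ovarian cancer line. Include untreated wells, bare particles at the standard dose, and grafted particles at 1, 3, 10 and 20 times that dose.

6. Calculate r from the linear range, because saturation distorts the ratio. Remove autofluorescence, adjust for brightness, and divide the grafted signal per dose by the bare equivalent. This counts both bound and internalised particles.

7. Interpolate the working dose, then verify viability and wash background. More lipid is not guaranteed to recover the signal, so change to bare or layered particles if the plateau is too low.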